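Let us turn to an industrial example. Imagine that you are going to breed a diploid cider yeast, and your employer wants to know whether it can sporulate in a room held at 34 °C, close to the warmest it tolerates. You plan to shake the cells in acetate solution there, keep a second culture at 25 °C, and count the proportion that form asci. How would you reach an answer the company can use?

Set up acetate plates beside those liquid cultures, using cells pregrown in YPD and allowing the plates ten days. Do both procedures in triplicate at both temperatures, and count them the same way. Why bother? In laboratory strains such as SK1, liquid sporulation can nearly disappear close to the heat limit while most cells on plates still make spores. Your cider yeast may behave differently, and might fail both ways, which is why you check. Wait for the plate counts before telling the company that the room is too hot.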